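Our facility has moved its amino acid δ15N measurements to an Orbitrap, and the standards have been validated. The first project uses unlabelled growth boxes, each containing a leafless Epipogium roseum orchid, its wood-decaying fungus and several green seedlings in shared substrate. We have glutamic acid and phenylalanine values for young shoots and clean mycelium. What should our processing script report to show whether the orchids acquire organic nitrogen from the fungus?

Give each amino acid its own two columns: orchid minus the box's seedling average, and orchid minus mycelium. Flag support when both compounds clearly exceed seedling variation and phenylalanine shows the larger increase over mycelium.

Do not classify by glutamic acid minus phenylalanine. Whatever the instrument, a fungus-fed plant's phenylalanine can be around 10–20‰ heavier than its source while glutamic acid stays close, leaving a deceptively autotrophic difference. Those offsets have little replication behind them, so check consistency across boxes and confirm transfer with a tracer.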